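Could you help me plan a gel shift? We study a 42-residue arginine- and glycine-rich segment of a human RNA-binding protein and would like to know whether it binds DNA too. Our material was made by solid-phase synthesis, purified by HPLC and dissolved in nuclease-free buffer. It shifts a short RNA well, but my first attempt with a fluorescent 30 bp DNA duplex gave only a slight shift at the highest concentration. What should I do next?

A weak DNA shift can mislead when an RNA-binding protein is purified from cells, because cellular RNA can stay attached and mask binding. Your peptide was chemically synthesized and has never been in a cell, so there is no host RNA to remove. RNase pretreatment would gain you nothing. Take the slight shift as provisional evidence of weak binding, and run an ordinary titration.

1. Establish the stock concentration from net peptide content or amino acid analysis, since the powder's weight includes water and counterions. Use low-binding tubes, and check that the peptide stays dissolved in your binding buffer.

2. Fix the duplex at the lowest concentration that images clearly, usually a few nanomolar. Prepare about twelve twofold peptide dilutions, starting above your previous maximum if solubility allows. Keep salt, pH and volume constant.

3. Include a DNA-only lane and a lane with just the highest peptide concentration. Run your RNA probe in separate reactions as a positive control.

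4. Incubate for 30 minutes at the temperature that worked for RNA. Leave a duplicate of one partly shifted reaction for an hour to check that binding has levelled off.

5. Load a pre-run native polyacrylamide gel, and keep the run cool and short, because weak complexes can separate during electrophoresis. Image the wells too, as basic peptides can aggregate with DNA.

6. Subtract background and calculate fraction bound as shifted signal divided by the sum of shifted and free signal. Repeat with three independent dilution series. If the curve saturates and peptide is in large excess over probe, its midpoint gives an apparent dissociation constant. If it never reaches half binding, report a lower bound for that constant.

If the shift stays slight while the RNA control works, report weak DNA binding under these conditions. Sequence preference and binding in cells would require separate experiments.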